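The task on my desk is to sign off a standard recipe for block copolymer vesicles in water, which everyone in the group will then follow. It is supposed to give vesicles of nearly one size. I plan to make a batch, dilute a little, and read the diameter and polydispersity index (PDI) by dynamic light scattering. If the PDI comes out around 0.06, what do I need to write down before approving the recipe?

I need evidence of shape and width, and 0.06 establishes neither. In aqueous PHPMA400 dispersions stabilized by PEG113/PMPC28 or PEG113/PEG45, a PDI below 0.1 can hide a nonuniform sample. Spheres mixed with vesicles can read just as low as uniform vesicles. Even if our polymer is a different one, I should treat the reading as provisional.

So light scattering, at 0.1% w/w, is my screen. Next comes transmission electron microscopy across several fields. Mixed shapes or widely varying sizes would send the recipe back for more work.

A batch that looks uniform still needs a measured width. I'll collect small-angle X-ray scattering data, starting at 1.0% w/w, and look for the multiple fringes that accompany narrow distributions. From a vesicle model fit, I'll divide the standard deviation of the mid-membrane radius by its mean. Around 15% is relatively narrow, whereas 30% is broad.

I'll approve the recipe once the images show vesicles alone and the fitted spread is near 15% or lower.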